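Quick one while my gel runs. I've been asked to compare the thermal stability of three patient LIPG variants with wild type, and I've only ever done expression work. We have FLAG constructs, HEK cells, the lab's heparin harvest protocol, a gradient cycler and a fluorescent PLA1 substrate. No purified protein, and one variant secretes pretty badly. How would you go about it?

I'd heat the conditioned medium and measure surviving activity, which needs no purified protein. Transfect wild type, the variants and empty vector together, then harvest in serum-free medium with identical, low heparin, say 0.1 U/ml, since 1 U/ml can speed soluble EL's decay. The effect of lower doses is uncertain, so check wild type against a heparin-free harvest. Spin, add 20 mM HEPES at pH 7.4 and keep on ice, because EL decays at 37°C.

Pilot with wild type, heating 30 µl aliquots for 10 minutes across roughly 30 to 50°C. Chill, then assay everything at one temperature. Subtract the empty-vector slope, normalise to each sample's unheated control and fit the temperature at which half the activity remains. Follow with a 37°C time course at 0, 5, 10, 20, 40 and 60 minutes, which often resolves small differences better. Use three independent transfections.

The poor secretor is its own reference, so it only needs enough signal, ideally five times background. Use a FLAG blot to match the others to it, diluting with empty-vector medium. That keeps heparin equal, so the least diluted sample doesn't look falsely unstable. If the poor secretor is too weak, try expression at 30 to 32°C or a cold spin concentration, treating wild type identically. If it remains inactive, report its secretion defect and leave stability undetermined.

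Blot the lysates too, to separate poor expression from retention, and match on the full-length band near 68 kDa, because EL also gets cleaved into inactive fragments.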